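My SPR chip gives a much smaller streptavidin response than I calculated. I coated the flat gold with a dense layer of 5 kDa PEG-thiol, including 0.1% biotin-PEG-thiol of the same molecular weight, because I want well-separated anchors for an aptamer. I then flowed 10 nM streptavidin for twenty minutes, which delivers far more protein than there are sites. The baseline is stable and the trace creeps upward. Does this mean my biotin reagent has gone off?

Your biotin may be intact but buried. Dense PEG as long as the tether shields it and can slow association by several orders of magnitude, so dilute protein fills few sites however much flows past. Rebuild the layer with 3 kDa background chains around the 5 kDa tether. Measure what actually binds at 10, 100 and 1,000 nM, subtracting a biotin-free channel and looking for a plateau. To keep your present chip, try micromolar protein and longer injections. Coverages do not transfer between particles and flat gold, so titrate on the chip itself.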